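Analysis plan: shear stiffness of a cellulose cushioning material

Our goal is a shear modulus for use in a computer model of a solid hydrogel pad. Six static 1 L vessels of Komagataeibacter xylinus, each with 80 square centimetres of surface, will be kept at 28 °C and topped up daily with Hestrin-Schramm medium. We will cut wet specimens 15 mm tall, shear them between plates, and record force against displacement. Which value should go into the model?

The modulus is meaningful only if each specimen is continuous. Topping up an unsupported culture by even 1 mm a day submerges its pellicle and yields unbonded layers. Slip between those layers would be counted as strain, making the cellulose seem too soft. We will prevent this during cultivation.

At inoculation, every vessel will have stainless steel mesh fixed at the liquid level, where it will remain. We specify a 1 mm aperture, which permits ingrowth, unlike 0.18 mm, and leaves more of the slab intact at harvest than 2 mm. After the first pellicle appears, each vessel will receive 8 mL daily. With growth a little under 1 mm per day, four weeks and 4 cm of headspace will allow enough material for trimming.

Slabs will be peeled off, washed and cut to height. Stress will be force divided by specimen area, and strain will be displacement divided by 15 mm. We will take the initial linear slope of stress against strain, average it within each vessel, and enter the mean of the six vessel values in the model.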